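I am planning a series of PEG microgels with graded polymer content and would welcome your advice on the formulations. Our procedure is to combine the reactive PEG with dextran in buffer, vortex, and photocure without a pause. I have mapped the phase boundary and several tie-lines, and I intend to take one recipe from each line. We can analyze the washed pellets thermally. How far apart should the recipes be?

The spacing that matters is in overall PEG, which should cover at least a twofold range. Tie-lines tell you what settled phases contain. Freshly vortexed phases seem to be partly intermixed, so recipes from distant lines can yield nearly identical pellets if their total PEG is alike.

Start with 2.2, 3.5 and 5.3 wt% PEG. Use your map to select dextran levels that keep all three comfortably biphasic, with the dextran-rich phase dominant. Add a fourth batch at 3.5% on another tie-line.

Time the transfer from vortexer to lamp and keep it short, because prolonged standing increases polymer content and eventually ruins the yield. After uniform washing, swelling and packing, run thermogravimetry and express the 350–425 °C loss as a fraction of wet mass. Regress that on overall PEG, allowing an intercept, and read your recipes off the line.

This guidance rests on little data from a single polymer pair, which is why the fourth batch matters. It should match its 3.5% partner. If the pair follows the endpoints, your droplets may be closer to equilibrium.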